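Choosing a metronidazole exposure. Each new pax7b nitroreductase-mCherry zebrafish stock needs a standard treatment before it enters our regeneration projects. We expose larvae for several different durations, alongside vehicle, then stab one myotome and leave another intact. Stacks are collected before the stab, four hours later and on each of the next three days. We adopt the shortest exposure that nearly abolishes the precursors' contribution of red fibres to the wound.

1. Trace individual fibres through stacks taken at fixed settings, because a total red count can make an effective exposure look inadequate.
2. Remove fibres already red before the stab, since their label predates repair.
3. Remove fibres that light up within hours, only at treated wounds, and then dim. These injured fibres probably absorbed mCherry from killed cells without any fusion. Neither vehicle nor intact myotomes reveal this background, as it takes both killing and injury.
4. Count lasting label acquired from about days one to two, using vehicle wounds to fix the window. These fibres are the candidates for repair. Settle doubtful cases with ten-minute time-lapse, looking for a single cell merging.
5. Count intact mononucleate precursors separately, leaving out motile, debris-filled phagocytes. Check an independent reporter, because the transgene can miss cells.
6. Choose the shortest exposure that strongly lowers both counts relative to vehicle, and record the exclusions. Uptake is an inference and its extent is unknown, so tally it for each exposure.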